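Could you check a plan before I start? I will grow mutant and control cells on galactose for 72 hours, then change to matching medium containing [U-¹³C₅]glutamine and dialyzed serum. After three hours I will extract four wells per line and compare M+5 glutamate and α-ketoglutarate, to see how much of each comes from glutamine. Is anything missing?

Borrowing a tracer from the growth medium can disappoint when little of its carbon reaches the metabolite of interest, since the comparison then rests on signals near background. Glutamine has that weakness for serine synthesis in galactose cultures. It barely labels 3-phosphoglycerate, so a short glucose pulse is used instead.

Your targets lie on glutamine's main route into metabolism. One step makes glutamate and the next makes α-ketoglutarate, with all five carbons retained, and cultured cells ordinarily label both strongly within hours. Glutamine is therefore the right tracer. Run the three-hour incubation as planned, correct for natural abundance, and compare the M+5 fractions between lines.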